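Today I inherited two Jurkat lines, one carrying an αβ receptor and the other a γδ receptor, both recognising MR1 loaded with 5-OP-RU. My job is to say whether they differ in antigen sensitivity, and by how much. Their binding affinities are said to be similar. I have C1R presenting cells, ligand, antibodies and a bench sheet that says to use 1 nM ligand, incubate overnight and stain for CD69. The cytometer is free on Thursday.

The overnight incubation at a single dose is what catches my eye. CD69 accumulates towards a plateau, so a weaker receptor can close the gap while I sleep. Receptors about tenfold apart in early sensitivity could look identical by morning. I will read the response at **4 hours**.

First, I will confirm comparable surface CD3 and comparable MR1 tetramer binding relative to CD3.

The evidence for four hours is narrow, and these lines are new to me, so I will pilot 2, 4, 6 and 20 hours. I want the stronger line above background but still rising, and I will move the harvest if necessary.

For the main run, I will treat C1R cells with 5-OP-RU from 0.0001 to 1 nM, since one dose cannot tell me the size of a gap. Each well gets 100,000 Jurkat cells and 50,000 C1R cells, in triplicate. All wells stop together, apart from an optional 20-hour plate to look for catch-up.

My controls will be vehicle-treated C1R cells, receptor-negative Jurkat cells, and each line on plate-bound anti-CD3 for the same four hours. Left overnight, that last control could hide a sluggish line. If its responses differ, I may be measuring general signalling capacity.

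I will stain for viability, CD69, CD3 and CD20, gate on live CD20-negative cells to remove C1R, and record CD69 intensity and percentage positive. Then I will choose a response both lines reach and calculate:

Sensitivity gap = dose needed by the weaker receptor ÷ dose needed by the stronger receptor.

I should not assume that the γδ receptor is weaker. If the lines tie, I will sample earlier or measure CD3ζ phosphorylation before calling them equivalent. If they differ, I can swap variable domains to locate the cause, discarding chimeras with impaired ligand binding or anti-CD3 responses.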